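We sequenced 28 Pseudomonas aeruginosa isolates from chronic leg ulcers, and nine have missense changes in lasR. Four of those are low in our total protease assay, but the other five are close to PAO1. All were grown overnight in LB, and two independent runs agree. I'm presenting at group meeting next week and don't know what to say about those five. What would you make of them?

I wouldn't call those five protease proficient yet. Which substrate did you use? Hide powder azure, a common choice for total protease, can read near normal in lasR mutants that have lost most of their activity against casein and elastin. This varies by strain, so repeat runs and good reference controls don't exclude it, though it may not apply to your isolates in LB.

This week, test filtrates from all 28, normalised to growth, on skim milk agar and with elastin Congo red, alongside PAO1 and a lasR deletion. Casein reflects several LasR-regulated proteases, and elastin mainly LasB. If both are low, score the isolate as reduced, whatever the total assay says.

Any that retain activity probably still have working LasR, since some missense changes are harmless lineage polymorphisms. Check whether they share a substitution or sequence type, and whether their changes are common in public genomes. A widespread variant is probably neutral. Then map all nine onto the protein and compare them with published variants. Changes at conserved positions in the ligand pocket or the C-terminal DNA-binding domain are likelier to be damaging, and it would make a good slide if your low producers fall there.

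Another possibility is partial function hidden by overnight growth, since a strain that induces late can catch up by stationary phase. LasR could also be inactive but bypassed. RhlR activity independent of LasR occurs in chronic infection isolates, particularly from cystic fibrosis, and can sustain protease production.

The quickest way to separate these is to measure 3-oxo-C12-HSL with a reporter strain, sampling in late exponential phase and overnight, with the same controls. Normalise to growth, and use LB buffered with 50 mM MOPS at pH 7 because the signal breaks down as cultures turn alkaline. Normal signal suggests a neutral variant, reduced or late signal suggests partial function, and very little despite good casein and elastin activity suggests bypass. For anything ambiguous, express the allele in the lasR deletion, and test suspected bypass by deleting rhlR in the isolate.

At the meeting, show all 28 isolates grouped by genotype, since the other 19 are a better comparison than PAO1 alone, and name the substrate. Until the retest is in, I'd say: "Nine carry lasR missense variants. Four have low protease, and five read near PAO1, which could reflect a loss this assay misses, tolerated substitutions or LasR-independent expression."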